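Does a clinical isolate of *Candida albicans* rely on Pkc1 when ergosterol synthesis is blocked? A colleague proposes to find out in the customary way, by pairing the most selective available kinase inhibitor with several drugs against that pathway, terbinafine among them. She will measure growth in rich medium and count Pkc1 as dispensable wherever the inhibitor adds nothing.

Above all, she should pair terbinafine with staurosporine. Working conditions are 37.5 ng/mL inhibitor and 2 µg/mL drug in YPD, with OD600 measured after 48 hours at 30°C and an inhibitor-only control to expose toxicity.

Selectivity would steer her to cercosporamide. In one clinical isolate in YPD, that compound intensifies inhibition by fluconazole and fenpropimorph but not terbinafine, whereas staurosporine works with the whole set. Since laboratory strains deleted for *PKC1* are hypersensitive to terbinafine, her rule risks discarding a real contribution.

Why does cercosporamide fail with this partner? The cause isn't established. The compounds might interact in a way that inactivates one of them, or cercosporamide might have an off-target effect, such as lowering terbinafine uptake. Success with another antifungal excludes neither possibility. Her choice does not depend on the explanation, because the negative is unsafe to rely on either way.

She should proceed with the revised pairing and, as staurosporine reaches many kinases, confirm any enhancement through *PKC1* genetics in her isolate.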